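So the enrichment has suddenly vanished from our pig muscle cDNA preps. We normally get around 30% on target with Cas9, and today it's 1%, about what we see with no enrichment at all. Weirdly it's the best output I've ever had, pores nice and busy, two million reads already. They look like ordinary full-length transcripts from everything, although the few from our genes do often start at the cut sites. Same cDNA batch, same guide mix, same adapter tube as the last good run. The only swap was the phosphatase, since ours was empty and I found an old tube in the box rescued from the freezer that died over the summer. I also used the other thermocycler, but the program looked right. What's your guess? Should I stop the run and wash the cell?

My bet is dead phosphatase from the failed freezer. Enrichment depends on removing the existing 5' phosphates so that only fresh Cas9 cuts take adapters. Without that, any phosphorylated cDNA ligates, giving exactly your busy pores and full-length background. Reads starting at the cut sites show that Cas9 is working, and the output shows ligation is fine.

Yes, I'd stop and wash, unless this run will deliver what you need anyway. You already have about 20,000 target reads, so compare the number starting at cuts with a normal run first. If you're on course to match it, carrying on is reasonable, though the mix of cut and uncut molecules could skew comparisons with earlier samples.

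For the repeat:

1. Use the nuclease wash kit, add storage buffer and recheck the pore count. A little library can carry over, so use a fresh cell if the next sample is different and quantification matters.
2. Get fresh phosphatase of the type you normally use. Read the old tube's label too, because Antarctic phosphatase needs its zinc-containing buffer and could fail in yours even if undamaged.
3. Go back to your usual thermocycler, which removes the less likely suspect. For Quick CIP, the usual program is 37°C for 10 minutes, then 80°C for 2 minutes. Cool before adding Cas9.
4. Start again from the cDNA, since the leftover library already has adapters on the background. Map the first few thousand reads, expecting quieter pores and about 30% on target.

If it still fails, test the dephosphorylation directly. Treat a plasmid cut with a single enzyme, inactivate the phosphatase, ligate and run it on a gel beside an untreated, ligated control. The treated DNA should stay linear. If it does, recheck your cDNA input and extend dephosphorylation to 30 minutes, as short cDNA has many ends per microgram.

I'd also discard the other enzymes in that rescued box before they catch someone else.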